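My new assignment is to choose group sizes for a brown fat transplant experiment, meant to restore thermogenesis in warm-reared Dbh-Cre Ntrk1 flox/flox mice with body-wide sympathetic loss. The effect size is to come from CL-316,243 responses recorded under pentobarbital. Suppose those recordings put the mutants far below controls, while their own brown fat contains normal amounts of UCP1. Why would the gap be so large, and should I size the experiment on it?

The pentobarbital is what catches my eye. In this line, much of the CL deficit depends on measuring under anesthesia, and it can appear even when brown fat respires normally. Perhaps the heart and lungs can't meet oxygen demand, or perhaps anesthesia uncovers an insulin secretion defect. Neither explanation is established. If I use that gap, I could buy too few mice for an experiment that replaces healthy tissue.

I need an awake estimate first. I'll give the mice 90 minutes in separate metabolic cages at 33 °C, inject saline and then 1 mg/kg CL, and average the induced expenditure between minutes 40 and 180 after saline. An ANCOVA with genotype, sex and body weight will give me a contrast for each sex. Most of the gap may go, with some possibly left in males. I need the awake variance too, since it includes movement and handling.

UCP1 alone doesn't show function, so I'll also weigh the depots and test isolated cells with CL. If the tissue is normal, I'll advise postponing the transplants. If it is impaired, I'll calculate group sizes from the awake gap and variance.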